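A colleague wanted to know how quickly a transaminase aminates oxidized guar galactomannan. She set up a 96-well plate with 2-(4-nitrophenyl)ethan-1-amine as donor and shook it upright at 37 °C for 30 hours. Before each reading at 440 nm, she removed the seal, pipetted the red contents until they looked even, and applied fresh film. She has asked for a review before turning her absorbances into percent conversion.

These readings show activity but cannot give reliable conversions. The red product forms an opaque suspension, with errors of unknown size and direction, and any deposit on the discarded seals is lost. She should repeat the run with the plate upside down under one film that stays on throughout. The solid then gathers on the adhesive as a transparent, measurable layer.

1. Set up quadruplicate 200 µL reactions containing the polymer, 10 mM donor, 20 µM pyridoxal phosphate and 0.15 mg/mL transaminase in 50 mM HEPES, pH 7.5. Include blanks and 0.1–1.0 mM pyruvate standards.
2. Seal the clear plate tightly with optically clear adhesive PCR film and record a baseline.
3. Shake it film side down at 37 °C and 600 rpm, with liquid against the adhesive.
4. For each measurement, turn it upright and average nine positions per well at 440 nm through the original film. Then invert it and resume shaking.
5. Let the standards finish reacting, which takes about 24 hours, and confirm depletion by HPLC if possible. Fit a line to their blank-corrected absorbances.
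6. Calculate product (mM) as (blank-corrected absorbance − intercept) / slope, and conversion (%) as 100 × product / initial acceptor concentration. State whether acceptor means all oxidizable residues or only oxidized ones.

Above 1.0 mM product, she needs less volume per film area and a new calibration. A different film needs linearity and leak checks, and runs beyond 36 hours need a check that standards remain stable.

Oxidized guar can also gel and hold color away from the adhesive. After the last reading, she should peel off the film, rinse it with water, mount it on a clean plate, and read film and leftover liquid separately. Finally, the assay reports donor consumption and has little independent validation on polymers, so important yields need direct product analysis.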